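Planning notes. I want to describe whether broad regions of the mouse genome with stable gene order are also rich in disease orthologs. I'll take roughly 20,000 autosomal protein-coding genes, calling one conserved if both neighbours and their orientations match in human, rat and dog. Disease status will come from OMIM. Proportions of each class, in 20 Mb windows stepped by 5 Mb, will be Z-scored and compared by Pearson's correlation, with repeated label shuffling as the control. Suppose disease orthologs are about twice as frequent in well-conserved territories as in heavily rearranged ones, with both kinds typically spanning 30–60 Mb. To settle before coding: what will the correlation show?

I start by picturing one gene passing through this analysis. It receives a conservation label from its neighbours and a disease label from OMIM, and neither changes while it is being counted. It usually shares each window with roughly 160 other genes, and it sits in four overlapping windows. What matters is whether those companions come from the same kind of territory.

Could the 20 Mb window be creating the pattern? To hide or badly distort it, the window would have to be much wider than the territories. At 30–60 Mb they are wider than the window, so many windows will lie wholly or mostly inside one, and those crossing boundaries will give intermediate values. If I went down to 1 Mb, my gene would have only about seven companions, with one or two disease orthologs among them. The correlation would shrink through counting noise, which wouldn't undermine a claim about broad regions.

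At my chosen scale, illustrative disease fractions of 12% and 24% give about 19 versus 38 genes per window, with sampling scatter of roughly four to five. That contrast should survive comfortably.

I also wonder about counting each gene four times. My roughly 450 windows amount to only about 120 non-overlapping ones, and fewer distinct territories, so the textbook Pearson p-value would be too small. However, overlap doesn't itself create a positive correlation, and shuffling gene labels and rebuilding the windows reproduces it in the control. Shuffling does erase local gene clustering, making the null somewhat narrow, but that is unlikely to matter for a twofold contrast recurring across the genome.

I expect a clear positive correlation, roughly 0.5–0.8 depending on disease gene frequency and how distinct the territories are, well above shuffled values centred near zero. Z-scoring will leave the coefficient unchanged. I can code this as planned and describe broad regions of stable gene order as richer in disease orthologs.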